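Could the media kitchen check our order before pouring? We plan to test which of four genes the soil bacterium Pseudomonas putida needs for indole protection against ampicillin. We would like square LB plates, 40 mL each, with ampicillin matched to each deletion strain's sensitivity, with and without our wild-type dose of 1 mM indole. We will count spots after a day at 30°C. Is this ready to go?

We would change one thing. Five different strains share a concentration selected for just one of them, and such tests understate any candidate whose best range lies elsewhere. Plant biologists see this when an acid-loving enzyme hardly softens leaves in neutral buffer, although it works well at its own pH. Your indole level could likewise make a responsive mutant look unresponsive, and its gene necessary.

In P. aeruginosa, mutations can raise or lower the indole dose that protects. For your strains that is a suspicion, which a titration should settle. Keep your matched ampicillin doses, and order ten plates per strain: 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without antibiotic. Box each concentration separately to contain the vapour. Before calling any gene required, extend a flat series to 0.05 and, if tolerated, 2 mM, and confirm that complementation brings protection back.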